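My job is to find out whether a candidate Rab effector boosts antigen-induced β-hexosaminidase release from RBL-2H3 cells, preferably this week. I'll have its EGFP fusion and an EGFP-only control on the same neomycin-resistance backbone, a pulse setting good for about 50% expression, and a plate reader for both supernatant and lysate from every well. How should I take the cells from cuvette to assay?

Uneven plating is the obvious worry, but having lysates lets me express release as a fraction of each well's total.

What that won't correct is a readout summed over cells I have changed and cells I haven't. Any member that slips past a manipulation keeps its old behaviour and drags the average towards the control. I remember this from receptor deletion in mouse interneurons with Htr3A-Cre. Many labelled cells retain the receptor's current, nobody knows why, and pooling them understates the consequences of losing it.

My equivalents are the nongreen cells, which secrete perfectly well. A 30% boost in expressers would read as about 15%, and I might write it off as noise. An electrophysiologist can classify each cell afterwards, but I have to deal with mine before collecting the supernatant.

There's no time for stable lines, and I don't need them. It happens that in electroporated RBL-2H3 cells, 24 hours of G418 can turn a half-positive culture into one that is nearly 90% positive.

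So I'll prepare at least twice the usual cells, pulse them and rest them for a day. Both constructs will get 0.6 mg/ml G418 from hour 24 to hour 48. Then I'll wash, confirm enrichment by cytometry, replate equal viable numbers and sensitize with IgE, running Munc13-4 alongside as a known enhancer.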